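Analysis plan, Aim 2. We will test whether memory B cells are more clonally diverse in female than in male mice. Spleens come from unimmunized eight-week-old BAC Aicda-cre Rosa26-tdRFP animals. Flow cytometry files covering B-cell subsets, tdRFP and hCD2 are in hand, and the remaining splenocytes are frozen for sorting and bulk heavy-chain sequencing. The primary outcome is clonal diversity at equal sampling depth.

Sequence only resting tdRFP⁺hCD2⁻ cells with independent memory evidence: switched isotype or, separately, non-marginal-zone IgM⁺ cells bearing CD73, CD80 or PD-L2. We accept losing marker-negative memory. Naive cells labeled during development survive CD93 exclusion and could dominate the libraries, inflating diversity with their unique receptors.

Because findings differ across laboratories, first estimate this background from each animal's flow files as the T2 labeled fraction divided by the mature non-germinal-center labeled fraction. Assuming constant labeling and equal survival, values approaching one attribute most labeling to development. Report these ratios by sex.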